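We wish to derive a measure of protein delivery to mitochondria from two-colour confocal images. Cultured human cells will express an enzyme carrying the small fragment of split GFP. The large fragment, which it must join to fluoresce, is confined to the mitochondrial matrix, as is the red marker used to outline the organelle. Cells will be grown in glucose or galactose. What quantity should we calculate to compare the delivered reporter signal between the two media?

Most people would first average the green intensity inside the red mask, and the way these images form shows that this is right.

At pixel x, write the green reading as G(x) = b + kC(x) + noise. Here b is background, k is the brightness per unit of reporter at fixed settings, and C is the concentration of assembled GFP, blurred by the microscope.

A mask loses relevant signal when fluorescent protein accumulates beside the organelle, as GFP-RalA does in CCCP-treated human cells. Here fluorescence requires a partner confined to the matrix. Enzyme in a neighbouring vesicle stays dark, however that vesicle got there. Green and red therefore originate in the same compartment.

Threshold the red channel to obtain a mask of N pixels. Averaging over it suppresses noise and gives

S = (ΣG(x))/N − b ≈ k × mean(C).

Thus S tracks assembled reporter in mitochondria. Estimate b from cells lacking the tagged enzyme, calculate S in random fields at identical settings, and compare glucose with galactose using one mean per independent experiment.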